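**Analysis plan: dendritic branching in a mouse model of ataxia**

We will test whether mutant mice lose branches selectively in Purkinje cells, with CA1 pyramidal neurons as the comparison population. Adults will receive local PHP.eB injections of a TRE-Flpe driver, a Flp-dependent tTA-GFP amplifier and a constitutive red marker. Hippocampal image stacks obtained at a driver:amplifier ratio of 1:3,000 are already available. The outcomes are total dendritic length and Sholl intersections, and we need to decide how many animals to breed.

Animal numbers depend on the yield of traceable cells, so we will first establish a separate cerebellar ratio. Labelling requires leaky Flpe to trigger amplifier feedback, which happens unequally across cell types. Reusing 1:3,000 would supply about a hundredth of the driver Purkinje cells need, and empty sections could be mistaken for degeneration.

1. We will pilot 1:10, 1:30 and 1:100 in replicate animals of both genotypes, since evidence for 1:30 is limited. Ratios will be calculated as (driver titre × volume ÷ dilution factor) ÷ (amplifier titre × volume).

2. Amplifier will remain at 60% of each mixture, and only driver will vary, because activation falls nonlinearly with genomes per cell.

3. Three weeks after injecting 250 nl, we will count GFP-positive cells among red Purkinje cells. Scarce GFP despite strong red will prompt more driver, whereas weak red will prompt delivery checks.

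4. We will adopt the ratio giving separable arbors just outside the injection centre and use its yield in sizing the cohort.

Branching will then be compared between genotypes within each region, with the animal as the experimental unit.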